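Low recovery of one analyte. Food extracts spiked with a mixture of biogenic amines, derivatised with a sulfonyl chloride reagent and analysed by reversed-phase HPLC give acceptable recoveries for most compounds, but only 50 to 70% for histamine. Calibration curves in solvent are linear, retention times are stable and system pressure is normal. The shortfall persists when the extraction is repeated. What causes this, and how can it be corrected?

The likeliest cause is incomplete derivatisation of histamine in the extract. Residual extraction acid lowers the pH and amino acids compete for reagent. Histamine suffers particularly because its imidazole ring must also react to give the usual doubly labelled product.

To locate the loss, spike one portion before extraction and another just before derivatisation, subtracting the unspiked result from each. If both are low, the problem lies in derivatisation or a later step. Better recovery after fivefold dilution supports a matrix effect.

In that case, neutralise the extract, add carbonate buffer and confirm a pH of about 9.5. For dansyl chloride, use about two volumes of fresh 10 mg/mL reagent in acetone per volume of extract, for 45 minutes at 40 °C in the dark. If you then extract the derivatives, use two or three portions of diethyl ether, since alkanes can leave the histamine derivative behind.

If only the early spike is low, histamine is being lost during extraction or cleanup. Extract twice with 0.4 M perchloric acid or 5% trichloroacetic acid, and avoid partitioning the free amines into organic solvent, as histamine transfers poorly.

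If your reagent is 1-pyrenesulfonyl chloride, even fully labelled histamine can give three widely separated peaks, probably isomers. Integrating just one reads low if its share is smaller in extracts than in standards. Run histamine alone to find them all, looking carefully just after cadaverine's position, and sum their areas in both standards and samples.

Should a shortfall remain, use standard additions made before extraction, and check recovery with an independent spike. An internal standard such as diaminoheptane will not correct a loss specific to histamine.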